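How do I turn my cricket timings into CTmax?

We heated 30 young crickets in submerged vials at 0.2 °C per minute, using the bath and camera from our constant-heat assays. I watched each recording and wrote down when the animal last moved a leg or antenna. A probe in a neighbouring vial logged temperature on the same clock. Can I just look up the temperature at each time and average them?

Most people would match each time to the probe log and take the mean, and that is right here. Ramp values can come out too high when software uses a noise threshold from constant-heat assays, probably because it counts bubbles or flicker after coma as movement. Your times came from watching legs and antennae, so no software threshold was involved and there is nothing to recalibrate. Read off each cricket's temperature, then report the mean, spread and sample size, along with your ramp rate and endpoint definition.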